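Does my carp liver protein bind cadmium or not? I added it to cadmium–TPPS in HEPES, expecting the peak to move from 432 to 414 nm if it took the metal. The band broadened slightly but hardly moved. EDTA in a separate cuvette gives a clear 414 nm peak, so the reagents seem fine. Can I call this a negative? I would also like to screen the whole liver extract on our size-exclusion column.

Call it inconclusive and repeat it with 0.1% SDS. Your protein may be taking the cadmium and also sticking to the released TPPS, which drags the dye's band back toward 432 nm. SDS suppresses that sticking. Your EDTA cuvette had no protein, so it couldn't expose the problem, and using more protein would probably aggravate it.

1. Make up 50 mM HEPES–NaOH, pH 8.0, with 2 µM TPPS and 6 µM cadmium sulfate. Once you see the 432 nm band, bring SDS to 0.1%. These are final concentrations.
2. Run four cadmium-free scans: dye alone, dye with protein, dye with SDS, and dye with both. They tell you how much your protein shifts the dye. Starting from 0.1%, settle on the lowest SDS level that holds the peak at 414 nm with the most protein you will use. Lower levels may leave some shift.
3. Add about 0.05 mg/mL protein to the complete reagent and scan 400–450 nm. You want 414 nm up and 432 nm down compared with a no-protein blank.
4. Run 0.1 mg/mL lysozyme as a nonbinder. Also spike EDTA into a cuvette containing your protein, and make sure the 414 nm peak appears there.
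5. For the extract, keep detergent out of the column and feed the reagent in downstream. Follow protein at 225 nm and released dye at 414 nm. Mixing dilutes the SDS and may alter the pH, so verify dye recovery and complex stability at your actual flow ratio. Collect fractions on another run with the reagent off.

This recipe has a short track record, so don't skip step 2. It gives a qualitative answer, and you can't assume your protein stays folded in SDS. You may still miss weak, slow or detergent-sensitive binders, and the excess cadmium can fill scarce sites without freeing any dye. Confirm a hit, or a negative you care about, by something like isothermal titration calorimetry with neither dye nor detergent.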